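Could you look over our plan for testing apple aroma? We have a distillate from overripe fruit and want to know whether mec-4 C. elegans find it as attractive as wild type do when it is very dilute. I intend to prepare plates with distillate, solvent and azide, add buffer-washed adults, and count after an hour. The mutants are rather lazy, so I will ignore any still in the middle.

Change the order so that the worms go on first. After washing, mec-4 animals stay in clumps for around 15 minutes. Your wild type would be following fresh aroma while the mutants sat through its early evaporation. Ignoring the middle does not help with that, since mutants that leave late still get counted.

Put each strain on plain agar, wick off the buffer, and give every plate 15 minutes. Once the clumps are gone, place 1 µL of diluted distillate opposite 1 µL of solvent. After 5 more minutes, add 1 µL of 1 M sodium azide at both positions. Preloaded azide could catch animals before they had anything to smell.

Hold all plates at 18–22°C for one fixed period longer than 2 hours. Count paralyzed worms in equal fields over the spots, and calculate (distillate − solvent) / (distillate + solvent). Note the fraction trapped, and check that solvent-only plates score near zero.

These timings come from experience with one allele, so watch a pilot plate. If yours separates more slowly, extend the wait for both strains.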